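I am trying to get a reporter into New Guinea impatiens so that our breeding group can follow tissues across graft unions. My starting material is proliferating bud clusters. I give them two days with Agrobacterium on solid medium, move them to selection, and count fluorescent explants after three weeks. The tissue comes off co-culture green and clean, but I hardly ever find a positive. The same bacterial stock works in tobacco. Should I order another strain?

Test longer contact first. Bud clusters of the related Impatiens walleriana need six or seven days, and two yields essentially nothing. Whether yours behave similarly is uncertain.

Replace the agar with filter paper carrying about 40 µL of inoculation medium per 100 mm dish. In walleriana, this curbs overgrowth for up to ten days. Try three, five, six, seven and nine days at 24°C in darkness, with four plates of ten clusters each, and repeat. Score fluorescence, browning and overgrowth three weeks after inoculation. Keep the shortest exposure combining near-best expression with healthy shoots.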